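A nearly empty electron microscope grid suggests that the protein vimentin assembles poorly with zinc. In fact it forms thick bundles, visible on an unwashed glass slide, which probably never adhere to the grid or are blotted off. What reaches an instrument depends on what the preparation lets through.

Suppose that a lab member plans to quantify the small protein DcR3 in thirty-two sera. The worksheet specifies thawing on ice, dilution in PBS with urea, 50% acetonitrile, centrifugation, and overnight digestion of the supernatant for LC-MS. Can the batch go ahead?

This preparation also leaves material behind, and any target within it will look as though it never existed. Pelleted DcR3, like a missing bundle, would produce a falsely low result.

Revise the worksheet first. Salt causes small proteins to precipitate at lower acetonitrile percentages, while 50% removes albumin incompletely. The salt effect is unexplained, but water with 60% acetonitrile allows a separation that PBS does not.

1. Dilute 50 µL of spare serum with 50 µL of pure water. Skip urea, as acetonitrile partly unfolds proteins.
2. Mix in 150 µL of acetonitrile, and prepare companion tubes spanning 45–70%.
3. Sonicate for ten minutes at 20 °C, then spin for ten at 12,000 × g.
4. Stain for albumin and immunoblot for DcR3 in both fractions.
5. Run the batch at the lowest percentage that removes albumin and retains DcR3.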